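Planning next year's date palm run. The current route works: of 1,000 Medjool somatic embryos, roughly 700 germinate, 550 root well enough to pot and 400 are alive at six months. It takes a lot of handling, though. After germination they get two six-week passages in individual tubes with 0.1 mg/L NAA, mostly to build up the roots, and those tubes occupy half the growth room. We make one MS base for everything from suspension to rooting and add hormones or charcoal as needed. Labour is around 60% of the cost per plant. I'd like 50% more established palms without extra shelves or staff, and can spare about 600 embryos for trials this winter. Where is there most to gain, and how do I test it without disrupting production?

The biggest gain is probably getting better roots at germination so you can drop one tube passage, doubling tube throughput. If your shared MS is full strength, it may be holding roots back. So may its sugar: glucose gives sturdier roots than sucrose in black pepper embryos, though date palm may differ.

- Alongside production, germinate 150 embryos each on full or half-strength MS, with or without 0.2 mg/L IBA. Give half of each group your usual sucrose and half 3% glucose instead, leaving the suspensions on sucrose. Omit charcoal, which binds auxin.
- Score root thickness and branching, move them to your usual tubes, then pot half of each group after six weeks and half after twelve.
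- Compare six-month survivors per embryo, shelf-week and labour hour with production plants from the same batch. Groups are small, so judge each factor across all of them.

If one passage holds establishment near 40%, starting 1,500 embryos gives 600 palms with a quarter fewer tube passages. Confirm on one batch and check weaning capacity before switching. Otherwise, try rooting several plantlets per vented jar.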